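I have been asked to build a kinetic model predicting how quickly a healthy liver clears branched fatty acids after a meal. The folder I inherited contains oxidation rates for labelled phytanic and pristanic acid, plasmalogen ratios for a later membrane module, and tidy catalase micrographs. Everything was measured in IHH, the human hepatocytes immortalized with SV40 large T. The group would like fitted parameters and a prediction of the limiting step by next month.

Every number comes from IHH, and that stops me, because this line lacks PEX7. Without that receptor, proteins carrying peroxisomal targeting signal 2 (PTS2), including phytanoyl-CoA hydroxylase, sit in the cytosol. If I fit these rates, I will build a disease-like α-oxidation bottleneck into a healthy liver. The plasmalogen values will be far too low as well.

Do the micrographs or pristanic acid rates reassure me? They cannot, since PTS1 import of catalase and β-oxidation both survive this defect.

Only one stock underlies that knowledge, so I will request thiolase and catalase co-staining of ours beside HepG2, plus a thiolase blot. Diffuse, uncleaved thiolase with punctate catalase would confirm the import block. Meanwhile, I am setting these data aside.

For fitting, I need fresh α-oxidation and β-oxidation rates from HepG2, in pmol per hour per mg protein. For the membrane module, I want dimethylacetal to methyl ester ratios from control skin fibroblasts, labelled as non-liver values. HepG2 can be very poor in plasmalogens, so I will use its ratios only after a same-run comparison with those fibroblasts.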